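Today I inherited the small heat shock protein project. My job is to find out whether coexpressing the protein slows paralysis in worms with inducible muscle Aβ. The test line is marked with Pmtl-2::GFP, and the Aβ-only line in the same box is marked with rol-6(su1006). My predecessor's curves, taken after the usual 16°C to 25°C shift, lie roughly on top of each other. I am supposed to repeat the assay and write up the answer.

Overlapping curves could be hiding a benefit here. I would have guessed that rolling hastens paralysis, but Rollers actually outlast intestinal GFP strains with the same Aβ construct. My green line may be keeping pace with a slow control because it is protected, and repeating that pairing won't settle it.

I'll get a Pmtl-2::GFP strain expressing only wild-type Aβ in the same smg-1 background and score both green lines every two hours from 12 hours after upshift. In each of at least three runs, I'll subtract the new control's half-paralysis time from the test line's.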